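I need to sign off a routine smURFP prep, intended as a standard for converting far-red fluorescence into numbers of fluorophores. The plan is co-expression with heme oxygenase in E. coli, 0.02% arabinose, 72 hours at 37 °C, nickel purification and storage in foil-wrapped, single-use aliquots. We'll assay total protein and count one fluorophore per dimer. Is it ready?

Bleaching is the obvious concern with a standard, but dark aliquots used once take care of it. I notice instead that we feed in plenty of one input and assume that the product comes out complete. Past an optimum, more input can give material that looks right and works worse. Too much diaminopropane crosslinker lowers a polymer's softening temperature while its nitrogen content still looks correct, probably because the linker forms rings instead of bridges.

Our protein assay could reassure us just as falsely. At this induction only around 20% of chains carry biliverdin, probably because cells can't make it fast enough. That is 0.4 per dimer, so we'd overstate every fluorophore count about 2.5-fold, however bright the tube looked.

The plan needs changing, since loading is set by expression level and can reach two per dimer. I'll induce at 0.002%, then shake 40 µM purified protein with 400 µM biliverdin in PBS with 10% fetal bovine serum for 24 hours at 37 °C. After repurifying, I'll measure the loaded fraction by denaturing LC-MS and use that in the calibration.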